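Read quickly, a smaller jump in oxygen use after thapsigargin says that fat cells need the calcium pump it blocks. But the drug can raise resting respiration and leave the stimulated peak where it was. I would have been measuring from a higher floor and calling it inhibition.

My reading on RNA sequencing has a related catch. Scaling each sample by its total reads presumes that all genes follow that total proportionally. Those that don't are left with trends that can pass for co-regulation, or obscure it. In both cases, the reference's behaviour gets mistaken for the subject's.

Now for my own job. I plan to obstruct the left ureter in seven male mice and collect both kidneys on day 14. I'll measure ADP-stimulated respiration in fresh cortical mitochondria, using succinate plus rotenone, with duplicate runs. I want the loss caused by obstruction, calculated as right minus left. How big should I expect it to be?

I too am measuring from a level that my intervention could shift, and any shift will enter my answer unnoticed. The right kidney is my resting respiration, or my scaling factor, and surgery reaches it through workload and blood. Neither analogy gives the direction. That is a known particular of this model: by day 14 the right kidney can lose about half its succinate respiration, although the evidence is narrow. I should expect a gap well short of the real loss, and similar rates might mean two impaired kidneys.

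The fat cell researcher can record a baseline before the drug, but I can't harvest a kidney twice. I need sham-operated mice on the same 14-day schedule. I'll run all three kidney groups together at equal protein, put confidence intervals on all three contrasts with left and right paired, and report sham minus obstructed as the loss.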